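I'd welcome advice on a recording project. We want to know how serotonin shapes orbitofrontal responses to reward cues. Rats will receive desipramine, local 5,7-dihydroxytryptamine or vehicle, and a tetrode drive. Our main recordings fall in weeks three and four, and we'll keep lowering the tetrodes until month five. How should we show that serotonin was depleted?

Notice how long your animals live beyond the period you care about. When a disturbance is delivered once and then left alone, its traces may disappear while the experiment carries on. Microbiologists meet this with the brown pigment pyomelanin: its precursor is plentiful as color first appears, but can be undetectable in a dark culture, probably because it oxidizes.

For you, the perishable evidence is the serotonin deficit. It is around 80% in orbitofrontal cortex at three weeks and can be gone by about three months, probably because axons regrow. Medial prefrontal cortex stays partly depleted, so don't borrow expectations from there. Your recorded rats would probably look unlesioned, casting false doubt on any change in firing.

Give a separate cohort identical infusions, include its own shams, and measure tissue serotonin at week three. Base your power calculation on that comparison. Four per group is about enough if the SD is 30 percentage points, before allowing for losses. Add a later collection if any claim requires continued depletion, and treat near-sham values at month five as a description of recovery.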